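When an antibacterial drug barely outperforms its solvent in mice, it is tempting to blame the drug. But a common solvent blend, DMSO with polyethylene glycol, can itself dampen infection and inflammation. The control animals are already partly treated.

An antiviral coating can be misjudged against bare steel, which in prolonged wet tests can sharply lower the recovery of some viruses unaided. Repeated measurements may agree beautifully that an active coating adds nothing to the metal.

Both yardsticks are biased, and repetition cannot straighten them.

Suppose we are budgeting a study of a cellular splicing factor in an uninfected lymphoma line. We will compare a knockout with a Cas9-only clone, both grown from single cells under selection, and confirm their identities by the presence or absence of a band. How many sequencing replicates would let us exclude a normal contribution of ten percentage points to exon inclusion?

That clone may be another partly treated control. In a herpesvirus-infected line, selected controls can hold far less target protein than their parents while remaining band-positive and functional. Whether ours does is unknown. At one fifth of normal, a linear ten-point effect would become two points, and we might confidently exclude something real.

No replicate count makes that null meaningful until expression is checked. Before booking the sequencer, blot several controls against a dilution series of parental lysate. Pick those near the parental level, estimate replicate numbers from their splicing variability, and budget for parental samples as well.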